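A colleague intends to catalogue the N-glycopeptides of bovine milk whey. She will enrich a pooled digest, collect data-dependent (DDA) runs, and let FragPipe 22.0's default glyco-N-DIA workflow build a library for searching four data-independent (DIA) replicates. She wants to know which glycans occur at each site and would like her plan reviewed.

The plan needs a library audit. With enriched pooled plasma on an Orbitrap Astral, this workflow discards close to half of the identified glycopeptides, making them invisible to the DIA search. The loss in whey is unknown, so she should measure it.

She should collapse the DDA results and the library to unique peptide-glycan pairs at the same confidence threshold. Among pairs with similar scores, she should then compare retention of glycans with and without UniMod identifiers, since the exporter might accept only listed glycans. If only unlisted ones disappear, she can try extending its UniMod table or switching builders, then repeat the audit. Other large losses call for inspecting the export filters. If both groups mostly survive, she should keep the library and report that it covers only what DDA found.

In plasma, searching DIA directly in Byonic roughly doubles the matches. To look beyond her library, she should pilot that approach with 3 Th windows, a bovine milk database and up to two MS1-derived precursors per scan.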